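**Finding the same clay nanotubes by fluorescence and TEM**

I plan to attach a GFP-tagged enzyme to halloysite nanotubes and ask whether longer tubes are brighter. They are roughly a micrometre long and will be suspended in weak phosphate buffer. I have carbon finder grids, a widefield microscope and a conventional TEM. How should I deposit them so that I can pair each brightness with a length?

**Best answer**

Each pair of measurements starts in liquid and finishes dry, with only location to link them. Evaporating films tend to shuffle and pile up whatever isn't fastened down. If your tubes behave that way, you'll assign brightnesses to the wrong lengths and could erase a real relationship. Drying first risks losing much of the GFP signal.

With cellulose nanocrystals, 1% gelatin prevents the shuffling and clumping while preserving fluorescence and TEM visibility, so I'd test it on halloysite. Combine dilute tubes with an equal mass of 2% gelatin, keep at 45 °C for 15 minutes, and cool. Load 5 µL, wait 2 minutes, blot and image at once. Then dry the grid and keep it dry.

On a pilot grid, check that your fusion stays bright after warming and that groups of neighbours match between images. Cellulose can measure longer in gelatin, so also compare your lengths with a gelatin-free grid before trusting them.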